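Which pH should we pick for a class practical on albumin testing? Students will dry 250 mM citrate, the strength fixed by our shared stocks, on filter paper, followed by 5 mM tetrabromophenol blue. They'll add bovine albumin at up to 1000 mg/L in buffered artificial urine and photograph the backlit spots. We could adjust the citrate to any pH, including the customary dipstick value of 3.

Best answer: Carrying a customary pH over to home-made spots can cost sensitivity, since a dried reagent needn't behave as its stock would suggest. With saline samples, this dye gives two to three times the slope at pH 4 that it gives at pH 3, for reasons still unclear.

That advantage depends on the dried buffer holding its own against the sample, however, and artificial urine brings buffering of its own. It overrides 250 mM citrate at pH 4 and can read falsely high. Staying at pH 4 would take 500 mM, which you don't have, whereas pH 3 at your strength restores a slope similar to that in saline.

So use the customary pH 3. Dry the citrate, add and dry the dye, apply the samples, and read the red channel after 15 minutes.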